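Pure-silica zeolites exchange framework oxygen with liquid water at room temperature, even when they are hydrophobic and have no detectable silanol (Si–OH) defects. This matters whenever you wet such a solid and expect its oxygen isotope content to stay fixed. Labelled water puts label into Si–O–Si bridges, and in the CHA framework type, ordinary water takes existing label out. Powder X-ray diffraction and 29Si NMR often barely change, so the usual evidence of an intact framework cannot show that a label has survived.

1. Plan for exchange well beyond the surface. In the AFI framework, uptake begins within hours in an unheated slurry. A week of stirring in labelled water, followed by drying at 80 °C, replaces roughly a tenth to a half of the oxygen, depending on the framework. In CHA, shaking gives about half the uptake of stirring. The likely reason for exchange is that a little water enters the crystals and breaks and re-forms Si–O bonds there, although abrasion and warm drying may add to the amount.

2. Treat structure and isotope content as separate questions. Routine X-ray diffraction and 29Si NMR do not measure which oxygen isotope is present. Use them to look for damage: CHA gains silanol defects in water, most when stirred, and FER degrades slightly. To measure a 17O label, a workable way is short-flip-angle 17O magic-angle-spinning NMR against a standard of known enrichment. Use dried powder, since enriched liquid water swamps the spectrum.

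3. Check your procedure before committing a valuable batch. Split a small portion of labelled solid, put half through your aqueous procedure with ordinary water, and keep half dry. Dry both identically and compare their 17O intensities per unit mass, taking a drop beyond measurement scatter as lost label.

4. To preserve a label, first try keeping the labelled material dry and using unlabelled material for aqueous work. This avoids contact with liquid water, although retention during storage isn't established.

Uptake occurs in calcined pure-silica AFI, CHA, FER and MFI. Isotope exchange runs both ways, so expect ordinary water to remove label from all four, although the size of the loss isn't established. Nor are the effects of brief wetting or humid air, or the behaviour of other frameworks and dense silica, so do not assume those cases are safe. Diffraction and 29Si NMR remain fine when only crystallinity and lasting defects matter. When isotope content matters, keep labelled zeolite away from liquid water by default, and treat the enrichment of any sample that has been wet as unknown until you remeasure it.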